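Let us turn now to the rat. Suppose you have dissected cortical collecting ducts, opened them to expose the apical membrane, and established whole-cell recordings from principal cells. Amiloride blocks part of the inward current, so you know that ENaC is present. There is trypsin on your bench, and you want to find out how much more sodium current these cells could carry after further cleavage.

Choose one early reading time for every cell, and correct it with cells that received no enzyme. Here is why. In mouse tubules, 20 µg/ml trypsin generally drives the current to a summit within three to five minutes, after which it slides away. If you wait for it to flatten, you lose the signal. Mouse collecting duct current also creeps upward by itself, and a before-and-after comparison credits that creep to trypsin.

Those timings come from just one group, and you are using another species. So begin with pilot recordings, find your peak, and commit to a time.

Suppose three minutes suits the rat. You wash amiloride out fully and reapply it every two minutes, all the way through, and each cycle gives you an amiloride-sensitive current. Divide the value at plus three minutes by the value at minus one, counting from the addition of trypsin. Do exactly the same around a dummy solution change in other cells. Finally, subtract their average ratio from each treated cell's ratio. What remains is your estimate of trypsin's own contribution.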